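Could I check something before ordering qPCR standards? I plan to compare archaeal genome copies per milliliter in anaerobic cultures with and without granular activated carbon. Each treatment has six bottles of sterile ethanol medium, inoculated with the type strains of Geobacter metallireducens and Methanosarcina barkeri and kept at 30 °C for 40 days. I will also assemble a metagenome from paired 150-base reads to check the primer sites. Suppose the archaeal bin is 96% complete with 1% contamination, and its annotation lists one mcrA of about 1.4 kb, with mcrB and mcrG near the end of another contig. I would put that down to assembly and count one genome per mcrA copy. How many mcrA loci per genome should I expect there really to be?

We should start from the organism, since this is a defined culture. Methanosarcina barkeri is known to carry a single methyl-coenzyme M reductase operon, ordered mcrBDCGA. Some methanogens, including many Methanobacteriales, have a second isoenzyme whose mrtA gene can amplify with mcrA primers, but Methanosarcina lacks it. Geobacter has no mcrA, and sterile medium with type strains gives us little reason to suspect another methanogen.

Could the assembly be hiding a duplicate? Near-identical repeats can collapse and break contigs with 150-base reads, and 96% completeness cannot exclude a missing copy. So the bin alone would not prove the count, but we can ask whether its pieces need more than one locus to explain them.

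A full McrA has about 570 amino acids, requiring 570 × 3 = 1,710 bases. Ours would be short by roughly 1,710 − 1,400 = 310 bases. Since mcrG lies immediately upstream of mcrA, one break near the start of mcrA would leave mcrB and mcrG near one contig's end and a shortened mcrA on another. That fits what you describe. We have complementary pieces of one operon, with no gene appearing twice.

Might the culture conditions change the conversion? A duplication sweeping through replicate bottles in 40 days is remote. Methanosarcina does carry multiple chromosomes per cell, and activated carbon could alter that number through growth rate, but each chromosome still carries one mcrA. That would matter for counting cells, whereas we are counting genome copies.

We should expect one mcrA locus per genome, with high confidence. Putting the split down to assembly is reasonable, and we can order the standards and count one genome per copy as planned.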